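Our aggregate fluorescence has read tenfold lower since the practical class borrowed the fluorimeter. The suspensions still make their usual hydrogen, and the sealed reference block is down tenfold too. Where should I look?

Look at the fluorimeter settings first. The sealed block has dropped by the same factor and the hydrogen yield is normal, so your aggregates are almost certainly fine.

Use the block for these checks, changing one thing at a time.

1. Compare the slit widths and detector voltage or gain with those in a data file from before the class. Narrower slits or a lower sensitivity setting could easily cost tenfold. Check integration time and reference correction too, and don't trust the saved method, which may have been overwritten.
2. Look for a filter, attenuator or polarisers left in either beam, including ones controlled by software. A neutral density filter of optical density 1 gives exactly this loss.
3. Check that the usual cell holder is fitted, fully seated and at the right height, and that the shutters open completely.

If those all match, record the Raman band of pure water, near 397 nm with 350 nm excitation, and compare it with an earlier record. A shifted band suggests a wavelength calibration problem. A weak one calls for a check of the lamp reference signal and hours, then a service visit if unexplained.

Once the block reads normally, save a protected copy of the method. Remeasure important samples from the affected period, because multiplying by ten won't correct any change in spectral shape.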